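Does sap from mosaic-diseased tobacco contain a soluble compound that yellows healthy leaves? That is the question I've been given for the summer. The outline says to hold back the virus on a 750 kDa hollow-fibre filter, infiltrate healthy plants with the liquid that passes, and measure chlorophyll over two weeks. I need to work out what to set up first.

Yellowing could simply mean infection. Such a filter can retain 95% of oyster herpesvirus genomes and still deliver liquid that kills injected oysters, so I shouldn't presume it clears sap.

I'll begin with neat sap and try two stages, 750 then 500 kDa. After equalising volumes, I'll compare input, retained material and filtrate by RT-qPCR and work out copies per leaf. Susceptible plants will get filtrate, input or buffer by my planned route, and I'll test even the symptomless ones for virus. The chlorophyll work waits until the input infects and the filtrate doesn't.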